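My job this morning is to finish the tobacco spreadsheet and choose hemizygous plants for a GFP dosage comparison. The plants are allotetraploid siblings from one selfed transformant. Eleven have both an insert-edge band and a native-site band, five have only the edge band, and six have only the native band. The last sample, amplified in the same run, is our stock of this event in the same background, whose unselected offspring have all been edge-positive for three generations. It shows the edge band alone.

Can I trust the eleven double positives? I would hesitate if the native-site primers might pick up the other subgenome whenever their own target was fully interrupted, since homozygotes would then show two bands too. But our true-breeding stock is exactly that test, and its native-site lane is empty in this very run. Sequencing the siblings' bands would add nothing I need. I'll enter eleven hemizygotes, five homozygotes and six nulls, then tag the eleven for the fluorescence measurements.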